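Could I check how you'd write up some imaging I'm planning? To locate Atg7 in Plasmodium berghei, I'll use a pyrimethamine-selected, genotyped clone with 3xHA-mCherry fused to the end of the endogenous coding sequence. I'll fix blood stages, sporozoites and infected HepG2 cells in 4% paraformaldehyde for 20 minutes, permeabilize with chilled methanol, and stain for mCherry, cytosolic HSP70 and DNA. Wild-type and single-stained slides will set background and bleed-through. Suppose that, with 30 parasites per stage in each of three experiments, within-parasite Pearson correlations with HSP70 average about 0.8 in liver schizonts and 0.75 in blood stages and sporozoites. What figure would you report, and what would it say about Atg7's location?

The stain reports where the mCherry epitope lies, and the wild-type and single-stained slides account for background and bleed-through. One concern is that the bulky tag could disable or misplace Atg7. To mislead, it would have to release a normally anchored protein into the cytosol. Atg7 is expected to be a soluble activating enzyme, and a clone that grows in blood, transmits and forms liver schizonts argues against gross impairment. Cleaved mCherry could also look diffuse, but nothing here suggests extensive cleavage, and an anti-HA blot would confirm the full-length fusion.

Pearson correlation responds to shared intensity patterns, so small cells can correlate partly through shape alone. This limits the detail available in sporozoites and young blood stages. In large liver schizonts, however, a protein confined to the apicoplast or nuclei would appear as branches or spots and correlate poorly with HSP70, well below 0.8.

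The figures to report are mean Pearson coefficients of about 0.8 in liver schizonts and 0.75 in blood stages and sporozoites, with the spread between experiments and representative images. They indicate that tagged Atg7 is predominantly cytosolic at all three stages. They are not percentages of protein colocalised, and they do not exclude a minor organelle-associated pool.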